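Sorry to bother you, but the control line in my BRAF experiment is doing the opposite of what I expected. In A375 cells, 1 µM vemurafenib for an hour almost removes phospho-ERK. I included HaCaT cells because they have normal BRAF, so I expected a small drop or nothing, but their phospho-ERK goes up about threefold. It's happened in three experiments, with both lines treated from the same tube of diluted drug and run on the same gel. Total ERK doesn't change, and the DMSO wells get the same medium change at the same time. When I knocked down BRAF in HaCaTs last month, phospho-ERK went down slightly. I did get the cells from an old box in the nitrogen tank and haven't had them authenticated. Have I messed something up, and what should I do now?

You haven't messed up. This is paradoxical activation, a well-known effect of vemurafenib. It inhibits the monomeric BRAF V600E in A375s, but in cells with normal BRAF and active RAS, drug-bound RAF activates its dimer partner, usually CRAF. Knockdown removes the protein instead, so your small drop fits too.

- Keep the data and the HaCaTs, which are known to respond this way.
- For confirmation, treat both lines with 0.01 to 10 µM for an hour. The HaCaT signal should rise, possibly falling at the top dose.
- For a control that lowers phospho-ERK in both lines, use 100 nM trametinib. The paradox breaker PLX8394 should leave HaCaTs roughly flat.

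Get STR profiling and a mycoplasma test before publishing, but nothing here suggests the wrong cells.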